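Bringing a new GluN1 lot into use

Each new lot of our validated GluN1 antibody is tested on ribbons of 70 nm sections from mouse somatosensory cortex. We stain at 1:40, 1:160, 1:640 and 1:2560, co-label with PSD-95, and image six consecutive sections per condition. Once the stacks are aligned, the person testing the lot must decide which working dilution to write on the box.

The customary choice is the dilution with the largest fraction of puncta at synapses, but that fraction barely responds to dilution under the detection below. A weak stain can score well while missing most synapses.

1. Transform each channel with p = Φ((intensity − mean)/SD), where Φ is the standard normal cumulative distribution. Use each image's own statistics to put stains on a common scale.
2. Multiply probabilities across 0.2 × 0.2 µm and demand signal in two successive sections, which rejects specks.
3. Combine GluN1 and PSD-95 probabilities within 0.2 µm, because both are postsynaptic. Try a 0.9 threshold, inspect a small region, and then lock it so counts are comparable.
4. Divide detected synapses by volume for density, and by GluN1 puncta for fraction. Densities far above 1 per µm³ suggest nonspecific binding.
5. **Label the box with a dilution that preserves density**, since hundredfold dilution can cost half to nearly nine-tenths of detections. Sacrifice density only for a large gain in fraction. Small humps may be noise, and the supporting evidence is thin, so restain before trusting one.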